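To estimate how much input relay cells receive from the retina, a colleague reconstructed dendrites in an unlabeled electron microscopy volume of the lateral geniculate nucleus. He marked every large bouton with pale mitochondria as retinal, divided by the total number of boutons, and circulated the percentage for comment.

This percentage is only putatively retinal and may be too high. Interneuron dendritic terminals (F2 boutons) reach similar sizes and can also contain pale mitochondria. He should inspect the entire surface of every pale or ambiguous bouton, small ones included, and reclassify any that both makes and receives synapses as F2. He should then trace the rest, excluding those arising from dendrites with presynaptic sites and listing unclear cases as unresolved. Reports of this resemblance are mixed, so he should also score confirmed interneuron terminals blind in his own volume.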